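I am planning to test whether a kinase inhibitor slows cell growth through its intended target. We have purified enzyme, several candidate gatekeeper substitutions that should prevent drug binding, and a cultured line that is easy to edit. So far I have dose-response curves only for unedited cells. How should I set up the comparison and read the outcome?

The standard test takes R = EC50(mutant)/EC50(wild type) and calls the drug off-target if R does not rise. Its flaw is that gatekeeper changes often weaken the kinase. Cells can grow normally on about half the activity, apparently by depending on a backup kinase, and a drug that also inhibits the backup can then show no resistance or even greater potency. Steps 1 and 3 matter most.

1. Measure each variant's phosphorylation of a separate substrate without inhibitor, normalized to enzyme amount. Choose the resistant variant nearest wild-type activity. Autophosphorylation can mask a defect, and ATP consumption cannot distinguish the two reactions.

2. Identify paralogs and coexpressed kinases in the pathway. Assay your inhibitors against them, taking those with small gatekeepers first.

3. Run full curves on wild type and independent edited clones with four compounds. Use your inhibitor, a selective backup inhibitor, a backup-sparing target inhibitor that the mutant enzyme resists, and an unrelated drug to reveal general sensitivity changes.

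4. Calculate log R in each independent experiment, then back-transform the mean and its confidence limits. Replicate enough to resolve a 1.5-fold shift.

5. Read the four together. An R clearly above one for target inhibitors alone supports on-target action. An R below one suggests greater reliance on something else the drug hits. Compensation is supported when mutants are also hypersensitive to the backup inhibitor, but not to the sparing or unrelated compounds. With a weakened allele, an R near one is inconclusive, since another target may dominate or opposing effects may cancel.

6. If doubt remains, measure substrate phosphorylation in treated cells and see whether restoring full kinase activity abolishes hypersensitivity. Unchanged backup transcripts do not rule out compensation.

The extra work matters less with a fully active allele or strong, specific resistance. Support for the compensation mechanism is narrow and indirect, and finding it does not establish how your drug acts in wild type.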